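A sensor builder would naturally assume that a silent aptamer, a DNA strand chosen to grip a small molecule, isn't binding. Yet on transistors that report shape changes, its signal can vanish at one temperature while binding continues, probably because temperature alters the strand's starting fold. More generally, a single test setting can handicap one contender.

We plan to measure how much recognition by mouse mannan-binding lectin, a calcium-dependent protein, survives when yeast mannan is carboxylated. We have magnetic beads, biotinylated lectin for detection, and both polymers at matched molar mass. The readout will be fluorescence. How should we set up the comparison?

Two chemically different materials will meet one assay. If they prefer different conditions, whichever is worse served will look intrinsically weaker.

| Sensor screen | Lectin assay |
|---|---|
| Candidate aptamers | Neutral and charged mannan |
| Temperature | Calcium concentration |
| Working strand rejected | Surviving recognition underestimated |

The analogy cannot supply the direction. That comes from the human lectin, for which the usual 5 mM calcium can understate carboxylated mannan's relative binding, even with calcium far exceeding the carboxylates. At 30 mM and above, some of the deficit disappears, for uncertain reasons.

For the mouse protein this is only a suspicion. Titrate both polymers at 5, 30 and 100 mM calcium, each with its own blanks, keeping the level constant through capture, washing and detection. See whether the carboxylated curve moves toward a stationary native curve, and compare them at the lowest level where the gap stops shrinking.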